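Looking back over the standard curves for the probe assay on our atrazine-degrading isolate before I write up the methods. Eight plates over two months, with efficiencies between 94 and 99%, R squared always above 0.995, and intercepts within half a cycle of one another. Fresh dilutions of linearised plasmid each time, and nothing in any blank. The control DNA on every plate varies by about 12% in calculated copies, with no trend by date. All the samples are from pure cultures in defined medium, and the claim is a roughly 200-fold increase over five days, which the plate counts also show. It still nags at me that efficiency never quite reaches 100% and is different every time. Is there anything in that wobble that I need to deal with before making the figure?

No, there is nothing in that wobble to deal with. Efficiencies of 94 to 99% sit comfortably within the usual 90 to 110% range, and real assays often run just short of perfect doubling. Your range corresponds to slopes of about -3.47 to -3.35, a spread that ordinary pipetting differences between fresh dilution series will produce.

The control DNA is the best test of whether it matters, and 12% variation with no drift is good reproducibility between plates. It is negligible beside a 200-fold increase that your plate counts independently support.

Quantify each sample against its own plate's curve, and plot copies per mL of culture on a log axis, showing the biological replicates. Putting the plate counts alongside will make the agreement obvious.

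For the methods, you could write: "Each plate included freshly diluted linearised plasmid standards. Across eight plates, efficiency was 94 to 99%, R squared exceeded 0.995, and calculated copies in a control DNA varied by approximately 12%. No amplification was detected in blanks." Add the range of the standards, specify whether the 12% is a coefficient of variation, and go ahead with the figure.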